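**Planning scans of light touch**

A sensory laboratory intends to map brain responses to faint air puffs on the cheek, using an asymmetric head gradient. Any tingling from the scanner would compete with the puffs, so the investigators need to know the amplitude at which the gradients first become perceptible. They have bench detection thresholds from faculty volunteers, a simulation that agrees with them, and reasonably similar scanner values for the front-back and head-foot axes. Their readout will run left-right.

The readout axis needs its own scanner measurement. Left-right switching can stimulate the face, and its threshold may lie a third or more below the bench value even when the other axes roughly agree. It rises especially steeply with age and footward displacement, so older faculty lying slightly out of the coil give an optimistic answer. A matching simulation does not exclude this.

Recruit 20–30 people of the ages planned for the touch experiment. Position them in the actual RF coil at the deepest working insertion, and measure the offset from isocenter of the glabella, between the eyebrows, on localizers. At several rise times, raise the amplitude to first sensation and record its location. Repeat 2 and 4 cm footward. Roughly 20 mT/m per centimeter is a guide, but that figure rests on one coil.

Fit sensation by logistic regression on amplitude, rise time, age and offset, retaining people who felt nothing. Because half would tingle at the median, choose an amplitude with a low predicted probability for young, fully inserted participants.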